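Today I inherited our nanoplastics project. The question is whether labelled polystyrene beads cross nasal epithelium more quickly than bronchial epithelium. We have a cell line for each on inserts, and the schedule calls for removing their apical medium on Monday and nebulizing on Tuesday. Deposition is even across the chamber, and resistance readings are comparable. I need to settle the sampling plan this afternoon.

The natural first move is to plot basal fluorescence and compare early slopes. By Tuesday, though, one line may be sitting under several times more fluid than the other. Its beads would start more dilute and have farther to go, which could pass for sluggish transport.

So I'll keep about ten extra inserts per line out of the resistance checks, which add liquid, and draw off their surface fluid at dosing time. Depth (µm) equals 10 × volume (µL) / area (cm²). For films thinner than about 10 µm, I'll record an upper limit. After adding the measured spray depth, I can compare concentrations using µg/mL = 10 × dose (ng/cm²) / total depth (µm).

Straight after spraying, I'll wash the undersides and change plates. At early and late harvests, the surface fluid, recovered with two rinses, gets its own tube, apart from cells and basal medium. Beads that wait in the deeper fluid but eventually cross would implicate the fluid. That mechanism is only plausible, so I'd vary depth, retest integrity and see whether the delay follows.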